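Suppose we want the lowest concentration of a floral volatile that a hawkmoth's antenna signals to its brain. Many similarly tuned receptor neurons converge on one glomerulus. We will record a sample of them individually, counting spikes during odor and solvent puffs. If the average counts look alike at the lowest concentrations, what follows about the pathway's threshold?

Each count combines spontaneous firing with any evoked spikes. For each of n independently sampled cells, subtract the mean solvent count from the mean odor count. If these differences have mean d and standard deviation s, the 95% interval is d ± t × s/√n, where t is Student's critical value for n − 1 degrees of freedom. An interval containing zero still permits a response as large as its upper end. A null therefore supplies an upper bound, and claiming silence requires another readout.

In fly olfactory glomeruli, calcium imaging of axon terminals can detect responses that averaged single-cell recordings miss. Pooling across axons is the probable reason, but it is unproven and the evidence is narrow. For hawkmoths, an overestimated threshold is thus a risk to test.

Compare electrodes and terminal imaging in one moth strain, using solvent and three or four dilutions around the electrode threshold. Match delivery and trial counts, and choose analysis windows beforehand. Adopt imaging for detection if it resolves weaker stimuli. Otherwise, keep the electrodes and report "not detected" with the interval.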